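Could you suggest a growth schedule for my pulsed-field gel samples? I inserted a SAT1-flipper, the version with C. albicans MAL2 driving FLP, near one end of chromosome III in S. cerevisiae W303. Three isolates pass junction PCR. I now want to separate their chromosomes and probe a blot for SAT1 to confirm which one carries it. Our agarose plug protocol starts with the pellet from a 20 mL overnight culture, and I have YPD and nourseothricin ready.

Collect your cells from plates. This cassette supports growth on nourseothricin agar but only poor growth in selective broth, while drug-free broth lets cells that have excised your probe target accumulate.

Streak on YPD agar with 10 or 75 µg/mL nourseothricin, choosing a dose that blocks the parent but lets your isolates thrive. Spread colonies into several 2 × 2 cm patches on the same medium, and give them one to two days at 28–30 °C. Scrape, wash and count the cells, pooling each isolate's patches until you have enough for its plugs.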